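Direct MALDI-TOF identification from positive blood cultures can fail for particular species while working well overall. With alkaline detergent lysis followed by filtration, *Cutibacterium acnes* goes unidentified even with formic acid, and *Neisseria meningitidis* often does too, although both are identified from colonies. It is unsafe to assume that a thick Gram-positive wall guarantees success, or that a failure means a gap in the database.

Keep a route to identification that bypasses the direct preparation:

1. Subculture untreated broth from every positive bottle when you start the direct method. Include anaerobic plates for *C. acnes*, and handle suspected *N. meningitidis* in a biosafety cabinet.
2. Run the direct method, and treat a missing identification as unresolved.
3. Identify unresolved isolates from colonies on the same instrument and database. This resolves most failures but adds 18–48 hours, and slow-growing *C. acnes* may need longer.

One possible explanation is that the buffer lyses these bacteria along with the blood cells, since filters retain intact cells but not most released protein. Alternatively, too few cells may reach the spot because of low density or poor transfer, or intact *C. acnes* may resist on-plate extraction. Milder lysis would help only if the buffer is responsible, whereas subculture works whichever cause is right.

These failures occur with BacT/ALERT broth treated for two minutes with Brij 97/CAPS at pH 11.7, filtered on a filter-wand prototype and read by Vitek MS. They affect *C. acnes* in seeded and patient bottles, while the evidence for *N. meningitidis* comes from seeded bottles only. Most species identify well in this workflow, including *Escherichia coli*, *Staphylococcus aureus* and *Enterococcus faecalis*. For other buffers, exposure times, centrifugation methods or platforms, assume neither success nor failure.

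Results differ between labs, so check these species in your own system by comparing direct and colony identification from a few seeded bottles containing blood. Where only colonies give the right answer, rely on colonies for that species.

By default, use direct identification for speed, and always keep a subculture running alongside it.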